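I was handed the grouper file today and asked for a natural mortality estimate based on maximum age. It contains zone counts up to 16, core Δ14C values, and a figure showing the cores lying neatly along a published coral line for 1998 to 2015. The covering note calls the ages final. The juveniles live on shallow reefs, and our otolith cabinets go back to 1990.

Mortality estimated this way varies roughly inversely with maximum age, so everything rests on that 16. Its only independent support is one coral. If the coral runs above our fish, the neat match means we are undercounting. Supposing the truth were 18, I would overstate mortality by about an eighth.

I'll read why that colony was chosen, but its setting won't give me the sign. Even river-influenced corals can run high. I need carbonate of known date from our own fish.

The cabinets can supply it. I'll pick 25 to 30 adults across sites and three decades, mill about 0.2 mm from the edge ridges beside the sulcus, and regress Δ14C on each sample's formation midpoint. Coral minus otolith Δ14C, divided by the annual decline, will tell me roughly how many years we are missing.

Then I'll move all ages by up to three years either way, in whole years, and see which shift minimises squared core residuals from my line. If neighbouring shifts nearly tie, I'll give mortality for both.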